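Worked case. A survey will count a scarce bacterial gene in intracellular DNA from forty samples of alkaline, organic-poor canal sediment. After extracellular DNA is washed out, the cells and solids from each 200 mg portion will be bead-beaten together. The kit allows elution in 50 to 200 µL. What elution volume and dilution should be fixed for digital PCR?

Solution. Both settings depend on recovery, and this recovery depends on lysing cells amid their matrix. Solid material can remove more DNA from an extract than its adhering cells put in, even at ordinary loads. Adsorption and shielding are possible explanations. With this sediment, recovery could drop below 1%, so settings based on a generous yield would record the gene as absent where it occurs.

Separating cells before lysis may recover more, but experience varies between laboratories, so run a pilot first. Add about 10^7 cells each of distinguishable gram-positive and gram-negative strains to replicate portions. Using identical buffers, extract the cell pellet, the solids, and the two together. Percent recovery is 100 × copies per µL × elution volume ÷ copies added.

Keep the solids out of the pellet's tube if they lower that figure, checking native 16S yields too. Then use the chosen method's recovery to set the elution volume, and take the smallest dilution that shows no inhibition.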